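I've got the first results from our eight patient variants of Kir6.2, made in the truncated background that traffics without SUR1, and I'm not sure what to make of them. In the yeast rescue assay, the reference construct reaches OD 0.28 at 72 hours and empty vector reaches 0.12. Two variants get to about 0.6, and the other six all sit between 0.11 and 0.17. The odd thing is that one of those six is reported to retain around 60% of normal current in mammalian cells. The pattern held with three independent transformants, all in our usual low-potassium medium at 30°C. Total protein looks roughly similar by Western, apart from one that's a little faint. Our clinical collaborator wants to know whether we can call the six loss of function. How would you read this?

I wouldn't call them loss of function yet. For now, report the six as "no clear rescue, function unresolved".

Most likely your reference sits barely above the threshold for growth, because cellular ATP keeps Kir6.2 mostly closed. With a window of only 0.12 to 0.28, a partly active channel can look dead, as your 60% variant suggests. The two at 0.6 are candidates for gain of function, perhaps through reduced ATP sensitivity.

Poor surface delivery is the next possibility, particularly for the faint variant, and a total protein Western won't settle it. Check GFP fusions. The mammalian result may also reflect coexpression with SUR1, so look at how it was measured.

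Next, run the reference, vector, a dead pore mutant and the 60% variant at roughly 0.5, 1, 2, 5, 10 and 100 mM KCl. Start washed cells at equal density and compare growth rates. Retest all eight wherever the reference clearly beats vector and the 60% variant falls between them. If no concentration does that, try a background with reduced ATP sensitivity, though it may mask gating defects.

For clinical interpretation, test full-length variants with SUR1 in mammalian cells by patch clamp or rubidium efflux, adding wild-type coexpression for heterozygous variants. Ask for the phenotypes too, since loss of function predicts hyperinsulinism and gain predicts diabetes.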